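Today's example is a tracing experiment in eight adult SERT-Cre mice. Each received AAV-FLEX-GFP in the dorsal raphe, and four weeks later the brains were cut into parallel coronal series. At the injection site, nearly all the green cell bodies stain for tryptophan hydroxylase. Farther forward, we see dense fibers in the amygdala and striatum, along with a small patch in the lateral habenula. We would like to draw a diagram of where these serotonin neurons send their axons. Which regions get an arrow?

Notice that identity was checked in cell bodies, while the arrows are claims about axons. Cre-dependent viruses, FLEX included, can express without Cre, and about two thirds of dorsal raphe neurons are not serotonergic. Even with a convincing injection site, roughly 1–10% of green ascending axons may belong to other cells. If those converge, they could account for our whole habenular patch.

So each region must earn its arrow through staining of the axons themselves.

Take a series covering the raphe and all targets. Incubate it for 48 hours at 4°C in chicken anti-GFP at 1:1,000, with goat anti-serotonin transporter (SERT) and rabbit anti-serotonin, both at 1:5,000. The buffer is PBS with 0.2% gelatin and 0.25% Triton. Follow with spectrally distinct donkey secondaries at 1:200 for two hours at room temperature, titrating until fine serotonin fibers stand out.

On the neighboring series, reveal GFP with nickel-enhanced DAB. Winding, beaded axons mark candidate terminal fields, while smooth, straight ones are passing through.

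Now comes the step that matters most. Collect confocal stacks in every candidate field, at 63×/1.4 and one Airy unit, and ask whether SERT or serotonin follows each green fiber from plane to plane. One spot of overlap could just be two axons crossing. Divide colabeled GFP length by total GFP length for each region and mouse, and draw arrows only to confirmed fields.

List GFP-only fibers as unconfirmed, since real serotonin axons can stain faintly. GFP-negative serotonin axons nearby, at the same depth, tell you whether staining worked. Examine the same regions in injected Cre-negative mice, and start your arrows wherever the labeled cell bodies actually lie.

I have two cautions. That percentage applies mainly to lox-stop-lox vectors, and FLEX leak is poorly quantified, so measure your own. Also, SERT cannot establish identity in pups under about two weeks old, when other neurons express it.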